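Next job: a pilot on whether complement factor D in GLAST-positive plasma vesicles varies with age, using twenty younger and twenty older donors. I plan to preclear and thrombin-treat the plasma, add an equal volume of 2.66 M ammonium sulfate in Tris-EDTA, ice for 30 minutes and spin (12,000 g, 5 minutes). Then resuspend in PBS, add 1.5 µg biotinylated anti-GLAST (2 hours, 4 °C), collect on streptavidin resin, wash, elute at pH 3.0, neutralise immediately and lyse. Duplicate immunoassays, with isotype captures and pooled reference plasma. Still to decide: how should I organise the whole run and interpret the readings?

Let's follow the sample first. Equal volumes give us 1.33 M ammonium sulfate, roughly a third of saturation, which should collect vesicles along with some immunoglobulin and other proteins. Could leftover salt spoil capture? If we retain 10 µL of liquid and resuspend in 500 µL, we have roughly 27 mM, which antibody and streptavidin binding should tolerate. Brief acid elution followed by immediate neutralisation is also reasonable.

Our more relevant concern is free factor D, which circulates at roughly 1–2 µg/mL and rises as kidney function falls. Even slight carryover could mimic an age effect. However, this small, soluble protein should mostly remain in the supernatant, and capture and washing reduce it further. To explain an age difference, nonspecific carryover would need to produce a comparable difference in the isotype captures, so we already have the appropriate check. Those controls cannot distinguish internal cargo from protein bound to the vesicle surface.

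We also need to separate factor D per vesicle from vesicle recovery. Measuring CD81 in the same lysates will help show whether a difference simply follows the amount captured.

We can proceed with the method as planned. Let's use four batches, each with five younger donors, five older donors and a reference aliquot taken through the entire procedure. We keep plasma volume, anticoagulant, thaw history and timings constant, pair each capture with its isotype, and first confirm dilution linearity and spike recovery in the final lysis buffer. We then compare isotype-subtracted factor D per millilitre of plasma, accounting for batch, with CD81-normalised values alongside and plasma factor D or kidney function as context. A difference clearly above background supports an age association in GLAST-captured material, without proving astrocyte origin. Readings near isotype levels mean we could not quantify it, while a well-measured null argues only against a large age effect.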